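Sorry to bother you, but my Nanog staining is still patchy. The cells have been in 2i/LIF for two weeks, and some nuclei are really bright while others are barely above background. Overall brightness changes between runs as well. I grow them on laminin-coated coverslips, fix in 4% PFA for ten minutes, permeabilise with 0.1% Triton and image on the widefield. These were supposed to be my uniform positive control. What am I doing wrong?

You may be doing very little wrong. Nanog varies somewhat even in 2i/LIF, but nearly all cells should be positive after two weeks. Since brightness also changes between runs, my first suspect is uneven antibody access. Colonies in 2i are tight domes, and 0.1% Triton can leave their centres poorly stained.

Next time, seed single cells sparsely and fix after about 24 hours, while colonies are small. Keep your ten-minute fixation, using a fresh PFA aliquot at room temperature. Permeabilise with 0.3% Triton for 15 minutes, block for an hour in 3% BSA with 0.1% Triton, and incubate with primary overnight at 4°C. Use one antibody lot and dilution, and never let the coverslips dry.

The quickest check is to co-stain for Oct4 and see where the dim nuclei sit. If both stains fade in colony centres while DAPI stays sharp, the problem is access. If DAPI is also dim or blurred, suspect the widefield imaging, and try a confocal stack. Fix the exposure and display settings, and only compare intensities between samples stained together, since some variation between runs is normal.

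If isolated, well-focused cells have strong Oct4 but almost no Nanog, the difference is probably real, and flat cells lacking both have differentiated. In that case, make fresh medium with new LIF and inhibitors (1 µM PD0325901 and 3 µM CHIR99021), split every two to three days, and restain after two passages. Test for mycoplasma too, and thaw an earlier vial if the negative cells persist.

Also keep the time from feeding to fixation constant, because CHIR99021 can let ERK activity, which represses Nanog, return from about eight hours. This may not hold in every lab, so if the variation persists, blot phospho-ERK at 4 and 24 hours after feeding. If it rebounds, try serum/LIF with 1 µM PD0325901 alone as your positive control.

Include a secondary-only coverslip and one grown without 2i/LIF for three days, so you know what negative looks like. If the images remain ambiguous, intracellular flow cytometry on dissociated cells takes colony shape out of the question. Your control is good enough once nearly all interphase nuclei are clearly above the differentiated cells, even if some are brighter than others.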